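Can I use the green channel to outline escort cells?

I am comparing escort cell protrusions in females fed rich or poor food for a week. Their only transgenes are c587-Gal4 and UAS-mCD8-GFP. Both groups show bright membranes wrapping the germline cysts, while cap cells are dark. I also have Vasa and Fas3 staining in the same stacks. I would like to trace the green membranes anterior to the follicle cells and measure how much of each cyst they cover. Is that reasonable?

Best answer: Yes, trace them as planned. The c587 GFP pattern becomes misleading when it is used to decide which cells lose a protein under RNAi. Gal4 activity below the reporter's detection limit can still produce an effective amount of hairpin, so cap cells can be depleted along with escort and early follicle cells, even after 18°C rearing and an adult shift to 29°C.

Your flies contain no hairpin. GFP is simply outlining the cells you want to measure, and it is bright on both diets. Any faint driver activity in cap cells has no bearing on those outlines, and there is no knockdown territory to map.

Use Vasa to outline the cysts, and use Fas3 and position to exclude follicle cells. With diet labels hidden, choose cysts at comparable positions and apply one rule for selecting optical sections. Calculate coverage as the length of cyst perimeter touching green membrane divided by the total perimeter. Average within each female, then compare the diets using females as replicates.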